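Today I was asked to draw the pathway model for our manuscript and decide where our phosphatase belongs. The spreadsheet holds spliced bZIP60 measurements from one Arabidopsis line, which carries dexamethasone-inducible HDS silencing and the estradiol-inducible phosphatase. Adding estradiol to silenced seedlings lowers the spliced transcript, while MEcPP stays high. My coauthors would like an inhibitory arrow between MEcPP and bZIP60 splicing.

Estradiol alone can weaken MEcPP-triggered induction of spliced bZIP60, even in plants with no estradiol-responsive construct and unchanged silencing and MEcPP. My arrow might therefore belong to the inducer. That effect is sparsely documented, so I need to measure it here. Before spending plates on unstressed controls, I will treat our line and its silencing-only parent side by side with dexamethasone, plus either estradiol or vehicle. I will draw the arrow only if our line's log2 drop exceeds the parent's, with a confidence interval for that difference that excludes zero.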